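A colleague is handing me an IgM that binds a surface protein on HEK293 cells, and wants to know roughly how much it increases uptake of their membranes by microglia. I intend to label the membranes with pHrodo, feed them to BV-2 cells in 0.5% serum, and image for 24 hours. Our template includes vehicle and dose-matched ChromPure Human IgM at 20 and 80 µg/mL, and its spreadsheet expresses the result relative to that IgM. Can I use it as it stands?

The spreadsheet is fine provided the control IgM sits near the basal signal. I know of a case where it does not. When these cells take up pHrodo-labelled myelin over 24 hours in low serum, the same product pulls fluorescence below vehicle, and anything divided by it looks better than it is. The cell line, dye and duration here all remind me of that.

But these cells will be eating HEK293 membranes, and with that cargo the control runs level with vehicle. Writing T for the test antibody, C for the control and V for vehicle, I have T/C = (T/V)/(C/V). With C/V close to 1, T/C and T/V are nearly equal. Changing the baseline would make no practical difference, and I have no reason to look for another control.

I will run three independent experiments, calculate T/C from the background-subtracted curve areas at each dose, and get confidence intervals from the logs. The template stays as it is, and my colleague gets the usual fold change over isotype.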